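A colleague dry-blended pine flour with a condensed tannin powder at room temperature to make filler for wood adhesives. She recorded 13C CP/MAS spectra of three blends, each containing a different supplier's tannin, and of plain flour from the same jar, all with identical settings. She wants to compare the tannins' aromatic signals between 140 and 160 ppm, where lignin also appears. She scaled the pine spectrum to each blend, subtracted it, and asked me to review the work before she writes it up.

Her subtraction is appropriate, and she should keep it.

I did pause over it, because subtracting a softwood spectrum causes trouble when the aim is a hardwood's syringyl/guaiacyl (S/G) ratio. Softwood G lignin has a shoulder near 153 ppm that hardwood G lignin probably does not match. The subtraction then takes away real S signal and can roughly halve the ratio. That job calls for constrained peak fitting, with S at 153 ppm, G at 148.5 and 146.5 ppm, and only amplitudes varying between samples.

Here, however, the reference came from the same jar as the wood in the blends, and dry mixing at room temperature leaves its lignin unchanged. The shoulder being subtracted is really present in each blend, in the same proportion to the other pine signals. Removing it is exactly what she needs.

She can finish in the usual way:

1. Process all four spectra with the same line broadening, referencing and baseline treatment, and phase them carefully.
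2. Choose a wood signal to which the tannin contributes little, such as crystalline cellulose near 89 ppm. The 148 ppm region is unsuitable because tannin overlaps it.
3. Calculate k as the area of that signal in the blend divided by its area in plain pine.
4. Calculate difference = blend − k × pine.
5. Confirm that the other cellulose features cancel, without negative dips or paired positive and negative lobes.
6. Change k by a few percent in each direction, and report only those differences between suppliers that survive.

Laboratories have had mixed results separating signals in this crowded region, so a direct check is worthwhile. She can run one tannin powder alone and overlay it on the corresponding difference spectrum. If the shapes agree, the comparison is ready to write up.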